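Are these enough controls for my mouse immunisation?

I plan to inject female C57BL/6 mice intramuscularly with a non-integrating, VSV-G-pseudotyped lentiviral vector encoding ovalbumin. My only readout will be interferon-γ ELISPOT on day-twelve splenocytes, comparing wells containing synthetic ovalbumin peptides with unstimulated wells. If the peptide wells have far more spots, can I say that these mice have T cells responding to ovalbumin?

Yes, that comparison supports your claim.

You may have seen empty-vector animals described as essential with this platform. That applies when people sequence bulk blood T-cell receptors and read a loss of diversity as an antigen response. A first dose lowers diversity around tenfold with or without an encoded antigen, so they need a matched control to see what the antigen adds.

Your conclusion rests entirely on restimulation with synthetic peptides. Those wells receive defined pieces of ovalbumin and no vector preparation, and any cells already secreting interferon-γ will show up in the unstimulated wells too. The peptides therefore establish specificity, and repertoire diversity never enters the argument.

Plate replicate wells with equal cell numbers, match the peptide solvent in the unstimulated wells, and include your usual positive control. Set the positivity threshold beforehand, subtract each mouse's background, and report spots per million splenocytes for each animal. Go ahead without an extra group, and call a clear excess over background an ovalbumin-specific response.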